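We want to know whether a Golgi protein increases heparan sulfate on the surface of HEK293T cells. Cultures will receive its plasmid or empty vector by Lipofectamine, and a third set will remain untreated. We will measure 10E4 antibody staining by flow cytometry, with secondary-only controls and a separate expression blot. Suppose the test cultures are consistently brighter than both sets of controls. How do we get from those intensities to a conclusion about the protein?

Begin with what produces the signal. After background subtraction, fluorescence reflects accessible heparan sulfate epitope. Call the normal level N, the loss caused by delivery D, the part of that loss the protein prevents R, and any gain independent of delivery G. Then:

Mock = N − D

Test = N − D + R + G

Test − Mock = R + G

When HEK293T cells are transfected with polyethylenimine (PEI), staining falls, so D is positive and R can be positive too. A protein can then beat a perfectly matched mock even though G is zero.

These cultures receive their DNA by Lipofectamine. There is no PEI either to draw proteoglycans inside or to cover their chains, and thus no PEI loss for the protein to prevent. R drops out, leaving Test − Mock = G.

The ordinary comparison is therefore the right one. Subtract the secondary-only background, compare test with mock across replicates, and report the higher signal as an increase in surface heparan sulfate staining caused by the Golgi protein.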